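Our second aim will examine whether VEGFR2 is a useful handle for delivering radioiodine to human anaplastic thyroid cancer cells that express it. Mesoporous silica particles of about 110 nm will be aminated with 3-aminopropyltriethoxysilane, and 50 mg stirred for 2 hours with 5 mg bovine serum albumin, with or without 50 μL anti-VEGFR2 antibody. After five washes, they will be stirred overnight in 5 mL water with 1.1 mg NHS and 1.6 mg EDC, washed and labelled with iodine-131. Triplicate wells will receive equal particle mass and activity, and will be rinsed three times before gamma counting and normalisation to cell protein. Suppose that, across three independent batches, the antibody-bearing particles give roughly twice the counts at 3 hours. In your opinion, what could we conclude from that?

The first consideration is what EDC and NHS do besides fixing protein to the aminated silica. They also link proteins to one another and could join particles into clumps that settle onto cells and survive rinsing. To explain a twofold difference, however, clumping would have to be substantially greater with antibody. Both preparations receive the same albumin and crosslinking, and at an assumed 1 mg/mL, the antibody adds only 1% to the protein offered. The rigid cores will not deform, and five washes remove any azide or glycerol from the antibody stock. A large physical difference in three batches is therefore unlikely, and sizing in culture medium would check it.

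Iodination labels albumin as well as antibody, so the counts follow the protein coat. Shed albumin or free iodide should be similar in both arms, and anaplastic thyroid cells generally concentrate little iodide. Oxidation or crosslinking could damage antibody binding sites, but that would tend to shrink the advantage.

The antibody itself also brings an immunoglobulin surface that might stick independently of VEGFR2. Roughly 50 μg spread over 50 mg of these particles supplies at most a few antibodies per particle. So few molecules could plausibly double retention through high-affinity binding, whereas weak nonspecific adhesion should add little to that of the albumin and residual amines. This assumes that the antibody recognises an extracellular epitope, and the albumin-only comparison does not test specificity directly.

The result would support the conclusion that adding the antibody roughly doubles cell-associated radioiodine at 3 hours, most likely through VEGFR2 binding. Isotype-matched particles and competition with excess free antibody would secure that attribution. The counts include both surface-bound and internalised particles, so they justify pursuing VEGFR2 as a delivery handle, while internalisation, retention and therapeutic dose remain to be measured.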